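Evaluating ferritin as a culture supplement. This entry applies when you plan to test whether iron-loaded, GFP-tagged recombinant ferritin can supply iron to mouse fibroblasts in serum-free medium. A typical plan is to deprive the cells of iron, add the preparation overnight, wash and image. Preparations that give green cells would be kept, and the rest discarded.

1. Measure iron in washed cells, normalized to cell number, before discarding anything. In cultured fly prothoracic glands made iron-starved by AGBE knockdown, blood from iron-fed ferritin-GFP larvae eases starvation signs with no GFP detectable, most likely through ferritin. That may or may not carry over to fibroblasts, but if it does, imaging alone would reject a useful supplement.
2. Run unsupplemented medium, iron-free ferritin and iron-loaded transferrin alongside. These provide a baseline, a control for the protein itself and evidence that the cells can respond.
3. Score recovery too, such as a fall in transferrin receptor levels, because internalized iron is not necessarily usable.
4. If transferrin works and ferritin doesn't, check the ferritin's dose and iron content. If both fail, repair the assay, since it cannot yet judge a preparation.
5. If cells recover, remove the ferritin from the preparation and test what remains. Continued activity points to something else, such as loose iron.
6. Keep preparations whose benefit depends on iron-loaded ferritin, whether or not the cells turn green.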